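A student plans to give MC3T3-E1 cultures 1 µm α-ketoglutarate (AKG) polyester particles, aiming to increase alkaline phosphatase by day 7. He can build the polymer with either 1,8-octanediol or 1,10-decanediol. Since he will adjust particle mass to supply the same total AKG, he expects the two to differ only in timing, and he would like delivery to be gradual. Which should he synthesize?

The chains alternate AKG and diol, so complete hydrolysis gives:

moles of diol ≈ moles of AKG.

Each reading therefore reflects AKG, about as much diol, the particles themselves and any synthesis residues. Matching AKG fixes just one of these, so it cannot guarantee matching effects.

Indeed, decanediol particles can decrease alkaline phosphatase here, whereas octanediol particles increase it, though which component is responsible remains open. It follows that timing can decide only between particles already shown to be tolerated and active. He should synthesize the octanediol polymer.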